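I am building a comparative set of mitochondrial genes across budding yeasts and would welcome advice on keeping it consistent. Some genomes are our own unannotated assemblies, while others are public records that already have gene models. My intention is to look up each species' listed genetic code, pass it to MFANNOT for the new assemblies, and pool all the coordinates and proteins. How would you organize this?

Passing each species' code to MFANNOT would itself create an inconsistency. Those run under table 3 would be allowed AUA starts, which turn up readily in AT-rich flanking sequence. Their proteins would often look longer for purely technical reasons, with intact frames concealing the mistake.

1. Locate genes in every assembly with `-g 4`. Termination is the same under both tables.
2. Assign translation codes independently. Saccharomyces takes table 3. Elsewhere, use Codetta or conserved sites to see whether CUN is threonine (table 3) or leucine (table 4). Where only CUN seems reassigned, consider a custom table leaving AUA as isoleucine.
3. Retain MFANNOT's proteins only for true table 4 species. For the rest, translate the spliced coding sequences yourself and amend the recorded code.
4. Hold public and new models to one standard, requiring AUG starts, credible introns and ends that match curated homologs.

Allow time for exceptions. Inference can miss further reassignments, as in Eremothecium, and bypassed elements in some Magnusiomyces have to be annotated manually.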